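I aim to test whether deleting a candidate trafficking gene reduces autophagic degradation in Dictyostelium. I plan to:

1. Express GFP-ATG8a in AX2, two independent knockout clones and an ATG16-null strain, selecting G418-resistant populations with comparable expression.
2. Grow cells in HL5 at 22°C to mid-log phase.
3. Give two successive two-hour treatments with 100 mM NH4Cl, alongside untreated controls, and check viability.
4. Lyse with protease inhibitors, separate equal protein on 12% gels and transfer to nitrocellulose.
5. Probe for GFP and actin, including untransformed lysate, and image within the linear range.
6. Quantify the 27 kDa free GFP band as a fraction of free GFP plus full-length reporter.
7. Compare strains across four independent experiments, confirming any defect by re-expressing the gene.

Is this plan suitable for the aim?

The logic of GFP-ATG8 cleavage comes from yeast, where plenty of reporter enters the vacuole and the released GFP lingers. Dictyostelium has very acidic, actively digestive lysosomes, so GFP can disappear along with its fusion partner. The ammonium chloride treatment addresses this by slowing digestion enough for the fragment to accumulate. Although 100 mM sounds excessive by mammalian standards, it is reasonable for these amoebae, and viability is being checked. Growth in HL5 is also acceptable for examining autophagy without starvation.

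Is 27 kDa the right place to look for the product? That depends on what remains once ATG8a is digested. With a tandem RFP-GFP tag, the two fluorescent proteins can stay joined as a fragment of about 54 kDa, so scoring free GFP could give almost zero in every strain and hide a defect. Step 1, however, specifies GFP-ATG8a. There is no second fluorescent protein for GFP to remain attached to, so the resistant product is free GFP, and a 12% gel separates it easily from the roughly 41 kDa fusion.

Could that band arise without autophagy? Protease inhibitors limit cleavage during lysis, and the ATG16-null strain shows how much fragment remains when the pathway is badly impaired. Its separation from AX2 also shows the usable range of the assay. Untransformed lysate identifies unrelated antibody bands, while comparable expression and a ratio measured within each lane limit the effects of reporter abundance and loading. Two independent clones and re-expression tie any defect to the deleted gene.

The plan suits the aim, and I would go ahead as written. A consistently lower free GFP fraction in both treated knockouts across the four experiments, restored by re-expression, would support reduced autophagic degradation.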